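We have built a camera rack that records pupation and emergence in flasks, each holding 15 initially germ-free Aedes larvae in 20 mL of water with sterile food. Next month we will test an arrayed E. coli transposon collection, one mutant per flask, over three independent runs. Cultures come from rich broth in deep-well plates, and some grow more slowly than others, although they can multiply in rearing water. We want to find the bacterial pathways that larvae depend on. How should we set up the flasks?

Most people would first load every flask with 10⁸ CFU/mL to give slow growers a fair chance. That can make a defective mutant look entirely normal, probably because larvae digest the broth-grown cells and obtain what the missing pathway would have supplied. Your cameras cannot detect a defect that has been rescued.

Start every mutant low instead. Pilot wild type at 10³, 10⁴, 10⁶ and 10⁸ CFU/mL beside axenic flasks, and take the lowest reliable dose, with 10³ as the default. The pilot matters because the supporting evidence is narrow and comes from individual wells.

For 10³ CFU/mL, dilute a washed 10⁹ CFU/mL suspension 10,000-fold in sterile water and include 200 µL in each 20 mL. Plate to verify the dose, and feed identically.

Deal with slow growth by counting CFU in water over time and in washed larvae, including fourth instars. Analyze adulthood with a binomial mixed model, with random effects for run and flask. Poor development with normal counts suggests a metabolic contribution, so complement those mutants and test for rescue at 10⁸. Poor development with low counts calls for intermediate doses.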